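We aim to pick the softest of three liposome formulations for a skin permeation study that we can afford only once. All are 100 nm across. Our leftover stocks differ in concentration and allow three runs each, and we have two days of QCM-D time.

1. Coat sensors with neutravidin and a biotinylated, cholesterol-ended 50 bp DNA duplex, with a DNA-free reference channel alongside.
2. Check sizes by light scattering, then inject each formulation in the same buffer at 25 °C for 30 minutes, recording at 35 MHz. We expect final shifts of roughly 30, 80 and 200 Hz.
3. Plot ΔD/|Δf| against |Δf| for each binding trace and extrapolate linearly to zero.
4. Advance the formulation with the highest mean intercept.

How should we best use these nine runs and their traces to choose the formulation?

The expected shifts span almost sevenfold, so I doubt the three fits would be comparable as outlined. Dissipation per unit frequency shift falls as neighboring liposomes shield one another from the oscillating liquid, and that fall need not be linear. A line fitted out to 200 Hz could give a different intercept from one fitted out to 30 Hz even for identical particles. Replicates would simply repeat that bias.

That pushes me toward the early part of each trace, so I need to consider which liposomes get there first. A nominal 100 nm stock contains a spread of sizes. Light scattering emphasizes the large vesicles, while the small ones diffuse to the sensor faster. Because the acoustic ratio rises with size as well as softness, an aged stock containing many small vesicles and a few fused ones could pass the size check yet look misleadingly stiff. Matching coverage would not remove that risk.

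I am less worried about soft vesicles flattening on the sensor, since the duplex holds them away from it and the DNA-free channel will reveal direct sticking. Buffer and temperature are already matched. Concentration should mainly change how quickly a trace passes through a given coverage, so all nine runs should contain a comparable stretch below 30 Hz. Only the first few hertz look unusable, because dividing by a tiny shift magnifies drift and injection disturbances.

I am fairly confident that this shared stretch will rank the bound particles fairly, and somewhat less sure that a small difference would mean softness. My one added precaution is therefore to compare the full size distributions from step 2, distrusting a narrow lead if one stock is noticeably broader or larger.

I would run each formulation three times on freshly prepared surfaces, rotating the order across the two days. I would then fit every trace over the same window, roughly 5 to 25 Hz, and treat each run's intercept as one observation. Advance the highest mean from those fits if its lead exceeds the scatter between runs. Otherwise, call the leaders tied and take the one with the tighter size distribution.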